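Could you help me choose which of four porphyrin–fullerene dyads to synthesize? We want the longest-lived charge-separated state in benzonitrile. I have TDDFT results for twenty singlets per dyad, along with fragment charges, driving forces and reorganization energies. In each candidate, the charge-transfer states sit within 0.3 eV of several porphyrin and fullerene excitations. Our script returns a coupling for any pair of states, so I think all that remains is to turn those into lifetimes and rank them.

Recompute the couplings before ranking. With crowded states, pairwise fragment charge difference can inflate recombination couplings 30- to 100-fold, even for fairly pure states, because the large ground-state gap multiplies mixing errors. Lifetimes scale as 1/V². Separation couplings shift at most about threefold either way.

Diagonalize the donor-minus-acceptor charge matrix over the ground and all low-lying excited states. Group eigenvectors into neutral (near 0) and charge-transfer (near ±2) blocks. Transform the Hamiltonian, rediagonalize within blocks, and read couplings between them.

Results vary between labs, so check each dyad against its pairwise values, adding states until the couplings settle.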